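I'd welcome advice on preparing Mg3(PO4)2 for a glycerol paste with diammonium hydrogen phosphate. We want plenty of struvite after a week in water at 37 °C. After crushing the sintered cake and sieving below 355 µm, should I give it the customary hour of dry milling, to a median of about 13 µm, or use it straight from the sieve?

Whenever a step is meant to make something respond more strongly, I ask whether it overshoots, because side effects can overtake the benefit. In zebrafish embryos, one pulse of a vessel-specifying factor turns on a vessel marker in muscle, whereas four leave almost no such cells, possibly because prolonged exposure kills them.

Milling can overshoot in your paste, too. At 3–4 µm, dittmarite largely replaces struvite, probably because water struggles to enter between such small grains. But that takes a powder rich in fines, and your milling stops at 13 µm. This is the coarse grade known to favour struvite in these pastes. Nothing establishes that unmilled grit would do better.

Go ahead with the customary hour, and make the routine size check by laser diffraction in isopropanol. Mix with the salt at 20% of powder mass and 2.95 g of powder per millilitre of glycerol, then immerse as planned. Struvite should be the main reaction product.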